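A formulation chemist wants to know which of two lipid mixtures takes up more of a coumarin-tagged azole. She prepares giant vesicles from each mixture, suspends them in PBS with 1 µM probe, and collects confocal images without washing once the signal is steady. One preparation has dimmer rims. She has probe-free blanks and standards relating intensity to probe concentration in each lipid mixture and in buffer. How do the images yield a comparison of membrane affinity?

Begin with what produces the signal. In live Candida, brightness reflects entry, export and retention, and visible accumulation of a coumarin azole appears to depend on growth. Yeast loaded in PBS can therefore stay dark whatever their pumps are doing, which is why they are labeled in rich medium. These vesicles have no growth, pumps or sterol synthesis. Their signal comes from passive partitioning, so PBS and the ordinary equilibrium treatment are appropriate.

Within the linear range, rim intensity I equals background B plus a calibration factor a times the membrane concentration Cm. Here B includes the contribution of dissolved probe. Rearranging gives

Cm = (I − B) / a.

At equilibrium, dilute probe obeys Cm = K × Cw, where Cw is the free concentration, read from the surrounding solution using the buffer standards. Hence

K = (I − B) / (a × Cw).

Use each mixture's own factor, because coumarin brightness depends on its surroundings. Average K across independent vesicle preparations. The mixture with the larger K has the greater affinity for the probe.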